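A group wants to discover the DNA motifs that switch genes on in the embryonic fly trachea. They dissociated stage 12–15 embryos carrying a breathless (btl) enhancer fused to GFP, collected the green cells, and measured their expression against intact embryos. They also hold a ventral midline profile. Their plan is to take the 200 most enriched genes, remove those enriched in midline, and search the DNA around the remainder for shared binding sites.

The motifs will describe whichever tissues supplied the gene list, so begin by deriving what puts a gene on it.

Let a tissue contribute a fraction f of embryo RNA and a fraction p of sorted RNA. A transcript exclusive to that tissue, with abundance x there, has abundance fx in the embryo and px in the sort. Its enrichment is

E = px/fx = p/f.

Now suppose the sorter recovers all fluorescent tissues equally, and together they contribute a fraction F of embryo RNA. Each has p = f/F, so E = 1/F for every one of them. Ranking by enrichment cannot tell them apart.

Trachea is roughly 5–10% of the embryo, so an exclusive label could give ten- to twentyfold enrichment. But btl reporter activity extends to midline, amnioserosa, lateral ectoderm and endoderm. Expect nearer twofold for trachealess. Removing midline genes leaves three unwanted tissues, and the search could return a convincing amnioserosa motif.

The derivation leads to these steps.

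1. Replace btl alone with another enhancer, or with two labels that coincide only in trachea. This matters most, and the replacement needs validating.

2. Image that exact line at high gain throughout stage 12–15 embryos, recording every fluorescent tissue.

3. Sort a pilot at several thresholds. Measure E by qPCR for trachea, each other fluorescent tissue and an unlabelled tissue.

4. Tighten the gate if the unlabelled tissue persists. Change the label if another tissue's marker rises as much as the tracheal one. Do not calculate purity from trachealess alone, because expression elsewhere and array compression lower E.

5. Profile the cells, and check candidates against in situ patterns before searching for motifs.

How much of the weak enrichment comes from the label, rather than gating or measurement, is unsettled, so the pilot matters. If sorting again is impossible, call the existing list reporter-positive and search only genes that staining places in trachea.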